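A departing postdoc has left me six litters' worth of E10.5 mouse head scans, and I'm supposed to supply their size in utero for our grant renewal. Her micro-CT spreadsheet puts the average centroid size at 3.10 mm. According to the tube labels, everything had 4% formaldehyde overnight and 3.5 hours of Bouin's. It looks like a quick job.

Those labels matter more than anything else here. Bouin's can cost a head upwards of a quarter of its linear size, so my habitual 10–20% would undersell the living embryo. I should divide by what remains: 3.10/0.735 gives roughly 4.2 mm. Tacking the lost percentage back on would fail because I'd be taking it from the smaller number. There is no volume involved, so I won't take a cube root.

I'll put all three numbers in the renewal and call the estimate tentative. The factor is lightly supported, assumes even shrinkage, and isn't borne out in every lab. With our next litter, I'll photograph submerged embryos in a matching pose when fresh, fixed, and scanned, then use our own ratio of final to fresh mean centroid size.

Should we change fixatives? Formaldehyde with glutaraldehyde would hold the loss to about 2–8%. Still, a head in the 1% glutaraldehyde mix can stay nearly full size and warp while being scanned in air. I'd try 5%, with an hour in iodinated contrast, and examine shape separately.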